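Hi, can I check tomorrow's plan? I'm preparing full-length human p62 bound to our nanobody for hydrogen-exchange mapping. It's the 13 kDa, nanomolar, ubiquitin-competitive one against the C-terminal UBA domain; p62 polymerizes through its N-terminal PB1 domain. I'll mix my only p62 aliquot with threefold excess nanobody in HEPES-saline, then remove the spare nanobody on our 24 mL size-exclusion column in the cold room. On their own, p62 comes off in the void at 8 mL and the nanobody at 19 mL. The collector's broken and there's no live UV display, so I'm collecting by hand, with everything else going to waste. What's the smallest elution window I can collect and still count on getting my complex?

The tempting reasoning is that p62 already runs in the void, and adding nanobody only makes it heavier, so 7 to 10 mL should catch everything. That holds if the polymer survives binding. We know where each partner runs alone, but we haven't seen them run together, and whatever we miss goes down the drain.

The buffer and the cold give us little to worry about, since HEPES-saline is mild and cooling usually slows dissociation. A nanomolar nanobody could shed a little during the run, but the densely packed UBA domains favour rebinding, and losing some would not move p62 anyway. Being monovalent, it shouldn't crosslink the polymers into a precipitate either. Threefold excess is reasonable for loading the sites.

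What else might the nanobody do, though? It occupies the ubiquitin-binding surface, and ubiquitin binding competes with UBA dimerization, so it may break UBA contacts too. It also adds 13 kDa to every subunit of a crowded assembly. PB1 builds the backbone at the other end of the protein, which argues for the polymer surviving, but the void position only tells us that the particles exceed the exclusion limit. If UBA contacts help hold shorter chains together, or decoration strains the filament, we could get smaller assemblies that enter the resin. That is unproven, but we can't exclude it with our only aliquot at stake.

The limiting case is one p62 with one nanobody, about 60 kDa and partly disordered. That should still run ahead of free nanobody, probably by 17 mL, so the range of possible positions is bounded. Separate tubes let us cover it without diluting a void peak.

Let's collect from 7 to 18 mL as separate 1 mL fractions, and pool only after a gel shows which contain both proteins. The void remains the likeliest position, but there is a real risk that binding shrinks the polymers, so we can't count on a narrower window.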